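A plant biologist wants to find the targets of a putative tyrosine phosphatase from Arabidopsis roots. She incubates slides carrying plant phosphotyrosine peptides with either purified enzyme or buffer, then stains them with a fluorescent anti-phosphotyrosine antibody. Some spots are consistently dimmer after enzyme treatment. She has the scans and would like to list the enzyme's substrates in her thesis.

**1. Most people would first rank the spots by dimming and call the top ones substrates. Why does this fall short?**

Staining also falls when bound enzyme blocks the antibody or a contaminant alters the peptides. Both effects can be reproducible and sequence-selective, so replicates cannot exclude them. An inactive mutant can even give more hits than active enzyme, although how often is unknown. For now, she has candidates with reduced antibody signal.

**2. How can she tell whether the dimming requires catalysis?**

She should run buffer, active enzyme and an equal concentration of catalytic mutant, calculating loss = 1 − (treated signal / buffer signal) for each well-stained peptide. Shared hits need investigation before being discarded, because cysteine mutants can trap real substrates.

She should repeat the treatment with 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. Each should preserve signal, but each can also prevent active-site binding, so masking remains possible.

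To detect retained protein, she should probe treated slides with an antibody against the enzyme. She should also strip treated and buffer slides before phosphotyrosine staining, using 6 M and then 3 M urea for 20 minutes each, followed by water washes. Restored signal indicates masking, while persistent loss supports a chemical change.

**3. What finally justifies calling a peptide a substrate?**

She must see product form. She should incubate the enzyme with soluble top hits, a random non-hit and a known substrate, stop reactions at several times with 1% trifluoroacetic acid, and quantify both peptide forms by HPLC. Hits should yield product, and the non-hit should not.

She can then fit initial rates to v = kcat[E][S]/(KM + [S]), using concentrations spanning KM, and compare kcat/KM with related phosphatases. An array ranks only what it offers, so if even her best peptide turns over poorly, she should test non-protein substrates suggested by structurally similar enzymes.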